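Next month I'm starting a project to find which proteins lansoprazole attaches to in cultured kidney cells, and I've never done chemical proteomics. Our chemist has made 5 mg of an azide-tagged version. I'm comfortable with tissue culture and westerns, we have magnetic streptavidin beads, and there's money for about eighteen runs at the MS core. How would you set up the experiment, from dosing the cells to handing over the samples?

I'd treat live cells, click biotin onto the lysate and digest on beads. Run four biological replicates each of DMSO, probe, and probe plus excess lansoprazole, leaving six runs for a pilot and repeats.

1. Make single-use 10 mM aliquots in dry DMSO and store them dark at −80 °C.
2. Optimise by streptavidin blot, trying 1 to 30 µM for two hours. Choose the lowest dose giving bands that fade after a one-hour pretreatment with tenfold parent, and check viability.
3. Dose one 15 cm dish per sample, then replace the medium with 100 mM N-ethylmaleimide in PBS for ten minutes on ice. This caps free thiols that could strip the probe or move it between proteins. Wash, and lyse in PBS with 1% SDS and 20 mM iodoacetamide. Sonicate. Avoid DTT, TCEP and boiling, including for blots, because the expected adducts are disulfides.
4. Precipitate 1 to 2 mg of protein with methanol/chloroform, redissolve, and add 50 µM DBCO-biotin for an hour. This avoids copper click's reductant.
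5. Precipitate again, redissolve, dilute to 0.2% SDS and bind to 100 µL of beads for two hours.
6. Wash three times each with 1% SDS, 6 M urea and 50 mM ammonium bicarbonate.
7. Hand over the beads for reduction, alkylation, trypsin digestion and label-free quantification, agreeing the format with the core beforehand.

Hits should be enriched over DMSO and reduced by competition. If pilot labelling is weak, vary the dose and time. Acid activates lansoprazole, but acidifying the medium is unlikely to help with targets inside cells.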